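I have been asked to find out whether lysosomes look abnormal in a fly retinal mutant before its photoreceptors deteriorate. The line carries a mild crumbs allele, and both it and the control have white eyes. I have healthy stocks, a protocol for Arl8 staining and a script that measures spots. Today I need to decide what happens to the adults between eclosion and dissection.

What stands out is a light-sensitive allele in eyes without screening pigment. My instinct is to protect them with a few hundred lux, but that could be about tenfold too dim. The early defect itself needs light, probably because rhodopsin turnover loads the lysosomes. I could end up with matching genotypes simply because neither was challenged.

I will let dark nights provide the protection. The adults will get carotenoid-containing food and five days at 25°C, alternating 12 hours at 2,100–2,500 lux with 12 hours of darkness. This mutant stays intact for ten days on that schedule. Leaving the lamps on would make controls cluster too, erasing the difference.

The lowest effective brightness is unknown, so I will inspect controls first. Arl8 should form rows near the rhabdomere bases. If I see neither rows nor many clusters, I will suspect weak lamps. Phalloidin will tell me whether mutant rhabdomeres are intact.

For another mutant, I would pilot exposure afresh. Some degenerate within ten days at 1,200–2,000 lux despite dark nights, and some reveal other endolysosomal defects in room light.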